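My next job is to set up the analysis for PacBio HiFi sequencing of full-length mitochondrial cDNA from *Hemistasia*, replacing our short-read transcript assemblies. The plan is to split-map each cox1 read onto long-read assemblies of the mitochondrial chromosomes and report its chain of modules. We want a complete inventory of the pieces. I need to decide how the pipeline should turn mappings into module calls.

The bases left between consecutive mapped blocks are what I need to watch. With reads this accurate, I will be tempted to call any recurring insert a tiny module. But A-to-I and C-to-U edits are in the RNA itself, so a better instrument reproduces them faithfully and the mapper still penalises them. Some apparent mini-modules in *H. phaeocysticola* cox1 fit an adjacent module's flank when those changes are tolerated, presumably because they belong to that module.

I will add a stage after mapping. It will take the consensus of each insert and fetch the DNA following the upstream block and preceding the downstream block, both in transcript orientation. It will extend each alignment with no penalty for A-to-G or C-to-T changes from genome to cDNA, allowing up to roughly 50 added Ts after the upstream module. Running the same extension on many shuffles of each flank will show what luck can achieve.

Inserts of only several bases need precursor evidence, however many mature reads contain them. Proposed editing sites need checking against DNA reads for variants. The pipeline will lengthen a module when its flank clearly beats the shuffles, and send everything else, unassigned, to an equally tolerant search of all contigs and raw DNA reads.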